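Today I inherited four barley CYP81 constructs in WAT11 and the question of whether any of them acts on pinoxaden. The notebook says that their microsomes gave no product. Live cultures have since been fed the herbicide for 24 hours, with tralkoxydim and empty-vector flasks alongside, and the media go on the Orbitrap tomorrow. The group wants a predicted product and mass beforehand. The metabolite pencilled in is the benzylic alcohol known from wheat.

I am changing that prediction to the carboxylic acid, [M+H]+ 347.160. Ester hydrolysis gives 317.186, and methyl hydroxylation gives 333.181, but that primary alcohol has had all day to react again. Yeast can reduce the aldehyde, 331.165, back to alcohol, whereas whatever reaches the acid stays there. I could find no alcohol at all from a working enzyme.

I will extract all four ions, look closely for a small acid peak above the empty-vector trace, and request MS/MS on it. The blank microsomes do not change my prediction, since cultures can reveal activity that membrane preparations miss.

The reverse happens too, so a tralkoxydim product alone would not make a pinoxaden blank convincing. I need negatives in both formats before calling a clone inactive, and I will recheck the old microsome files for all three products.

The basis for this prediction is narrow, so I will also collect medium at 1, 3 and 6 hours next time. Finding acid would support the initial hydroxylation without showing what accumulates in barley.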